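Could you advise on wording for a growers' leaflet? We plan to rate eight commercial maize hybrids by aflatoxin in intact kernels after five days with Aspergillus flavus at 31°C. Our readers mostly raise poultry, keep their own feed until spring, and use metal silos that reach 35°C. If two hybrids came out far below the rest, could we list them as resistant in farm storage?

That wording would turn a comparison at one setting into a claim about a whole range. Living things differ in where their protection works, so the contrast between them can shrink or reverse when the setting moves. Microbiologists meet this with indole, which shields Pseudomonas from an antibiotic. A mutant can appear to have lost that protection when it merely needs a different concentration.

Your hybrids correspond to the strains, and 31°C to the single concentration. You would have shown resistance at that temperature only, and growers might trust feed that is unsafe.

A maize line that looks resistant at 31°C can accumulate as much aflatoxin as a susceptible one at 35°C, probably because heat undermines its defences. How commonly this happens isn't known. Give your hybrids the second screen that breeding parents need: all eight at 31°C and 35°C together, with a susceptible check, three replicates and two runs. Base each rating on the higher toxin mean, and print the temperatures tested.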